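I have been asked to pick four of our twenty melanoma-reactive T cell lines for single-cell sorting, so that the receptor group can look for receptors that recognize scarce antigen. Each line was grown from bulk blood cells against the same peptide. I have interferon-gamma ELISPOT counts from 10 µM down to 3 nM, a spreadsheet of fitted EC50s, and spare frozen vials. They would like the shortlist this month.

Ranking by EC50 could discard the cells they want. That number follows a line's majority, while rare sensitive clones add a low-dose tail that these plates may cut off. I'll retitrate to about 10 pM and rank lines by the lowest dose at which unsubtracted counts remain at least twice background. Bigger responses stay detectable longer, so I'll check that backgrounds are similar and that each tail survives dividing by the line's top response. Evidence for this ranking is thin, so I'll repeat the leading candidates before we sort.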